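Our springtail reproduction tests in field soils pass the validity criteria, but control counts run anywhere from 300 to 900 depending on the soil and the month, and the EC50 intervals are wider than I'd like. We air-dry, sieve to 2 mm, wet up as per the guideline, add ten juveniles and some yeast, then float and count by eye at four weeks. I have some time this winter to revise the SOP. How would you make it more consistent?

I'd start with counting. Darken the flotation water with ink, stir gently, photograph and count in ImageJ, checking recovery in each soil with known numbers.

Next, tighten the animals' age to a one-day window, such as 11 to 12 days, from uncrowded cultures on a fixed feeding schedule. Weigh the yeast (say 5 mg at days 0 and 14), equilibrate wetted soil for a week, replace water weekly by weight, and rerandomise vessels at a logged 20 °C.

For narrower intervals, run a range-finder, then use 10 to 12 concentrations centred on the EC50, fitted with a model allowing for overdispersed counts.

Differences between soils are normal and will remain, so include a standard control such as LUFA 2.2 in every run to separate them from monthly drift.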